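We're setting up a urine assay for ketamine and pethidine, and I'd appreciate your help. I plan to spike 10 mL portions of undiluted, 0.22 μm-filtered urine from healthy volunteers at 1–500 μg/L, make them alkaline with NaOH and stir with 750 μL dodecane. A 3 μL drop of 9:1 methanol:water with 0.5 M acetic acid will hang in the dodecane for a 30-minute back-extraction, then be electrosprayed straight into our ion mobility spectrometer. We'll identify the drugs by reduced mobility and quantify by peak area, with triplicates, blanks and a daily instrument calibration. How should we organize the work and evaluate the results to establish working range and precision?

In alkaline urine, each drug molecule loses its charge and enters dodecane, then is protonated and trapped in the acidic drop. Pethidine's ester could hydrolyse while waiting, but it is hindered and soon sheltered in dodecane, so losses should be small if NaOH is added immediately before extraction.

Salts, urea, creatinine and acidic metabolites largely stay behind. Lipophilic bases such as nicotine or medicines can follow, but would need to overlap a peak or compete substantially for charge. After this cleanup, that should be an occasional donor effect.

Meanwhile, the drop loses some methanol to the dodecane, changing its volume and spray composition. Reproducible shrinkage is absorbed by extracted standards, so recovered volume should be checked first, with methanol presaturation of the dodecane if losses are large or erratic.

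The plan should work. Run each drug alone and together to confirm resolution, then extract urine standards at 1, 2, 5, 10, 25, 50, 100, 250 and 500 μg/L with fixed pH, stirring and timing. Measure precision using five independent low, middle and high extractions on three days, and check blanks and spikes from six donors. The working range is where back-calculated bias and CV stay within 15%, or 20% at the lowest level, with signal-to-noise of at least ten. Electrospray saturation may set the upper limit below 500 μg/L.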